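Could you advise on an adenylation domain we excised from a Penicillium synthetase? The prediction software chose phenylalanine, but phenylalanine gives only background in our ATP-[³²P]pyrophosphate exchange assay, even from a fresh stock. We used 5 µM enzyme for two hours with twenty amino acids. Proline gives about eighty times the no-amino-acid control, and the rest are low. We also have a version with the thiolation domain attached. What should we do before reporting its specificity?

The standard approach is to assign the strongest exchange substrate, and its weakness is that it depends on adenylation running backwards. A domain that hardly reverses can appear inactive across a whole panel, which is when I would rescreen by hydroxylamine trapping. Your proline signal shows that this domain exchanges readily and has a clear profile, so trapping is unnecessary.

Subtract background and express each result as 100 × net counts / net proline counts. Assign proline provisionally. Sequence predictions are unreliable for fungal domains, so the software gives you little reason to pursue phenylalanine. With no close competitor, you do not need initial rates to choose a winner.

Next, make sure the longer construct is phosphopantetheinylated, incubate it with proline, ATP and magnesium, and measure its intact mass. One residue adds 115.13 − 18.01 = 97.12 Da. Should multiples appear, lower proline and ATP to roughly two equivalents per protein. Finally, check that the assignment fits the peptide product, if that is known.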